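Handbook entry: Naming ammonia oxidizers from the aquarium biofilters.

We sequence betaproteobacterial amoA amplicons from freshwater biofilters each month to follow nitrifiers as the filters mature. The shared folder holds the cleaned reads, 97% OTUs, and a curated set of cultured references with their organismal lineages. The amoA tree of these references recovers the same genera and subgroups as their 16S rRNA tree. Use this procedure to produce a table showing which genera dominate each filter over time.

1. Train the naive Bayesian classifier on the ordinary organismal lineages. The amoA and 16S trees agree for this group, so similar sequences share labels and their bootstrap votes reinforce one another.
2. Leave the rank names as they are. Prefixing every rank with a gene clade is useful for genes such as nrfA, whose clades cut across phyla and scatter the votes until many OTUs are called only Bacteria. Here, prefixes would largely repeat what the taxonomy already says.
3. Classify some held-out references to choose a cutoff. The cutoff measures bootstrap support rather than sequence identity, so you need known sequences to see how often an accepted name is wrong.
4. Run mothur's classify.seqs on the existing OTU representatives, and record the deepest supported taxon. Some OTUs may lack a close cultured relative, and forcing a genus on them would mislead.
5. Sum the reads by genus for each filter and month, and convert them to proportions, because sequencing depth varies. Keep unresolved reads as their own category so that the totals remain complete.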